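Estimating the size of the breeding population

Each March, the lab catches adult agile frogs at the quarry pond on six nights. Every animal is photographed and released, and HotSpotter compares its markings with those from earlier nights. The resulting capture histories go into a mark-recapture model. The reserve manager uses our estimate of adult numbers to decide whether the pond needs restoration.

These histories rest entirely on pictures of glossy, bumpy animals whose legs fold over their markings. Each missed match invents a new frog and inflates the estimate. Steps 2 and 3 matter most.

1. Rinse the frog in a separate bath, because debris obscures pigment.
2. Submerge it briefly in a plain tray of shallow, clean, amphibian-safe water. This suppresses shine and the skin shadows that create false features even after blotting and shading.
3. Have a colleague hold its ankles throughout, drawing the legs gently back, untwisted and slightly bent, with the shins uncovered. This displays the same markings at every capture.
4. Photograph square to the back through still water, under an umbrella and without flash, to avoid reflections.
5. Select the whole animal and orient all images alike, so that all its pattern is compared.
6. Before fitting the model, search verified recaptures against the full catalogue to learn how many candidates need inspecting by eye. The procedure has little validation outdoors or between years, so our own check is necessary.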